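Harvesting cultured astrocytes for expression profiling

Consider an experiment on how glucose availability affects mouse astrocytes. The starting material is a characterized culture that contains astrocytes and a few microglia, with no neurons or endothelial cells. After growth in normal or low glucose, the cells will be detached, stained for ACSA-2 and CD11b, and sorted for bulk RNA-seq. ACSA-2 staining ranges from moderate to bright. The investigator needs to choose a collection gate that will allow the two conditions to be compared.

The whole ACSA-2-positive population is suitable here. A stricter rule applies to papain-dissociated adult mouse brain, where including moderately stained events raises neuronal and endothelial markers, and only the brightest population should be collected. Those unwanted transcripts, however, need a source. This culture contains neither neurons nor endothelial cells, so neither can contribute RNA as whole cells, fragments or material carried by astrocytes. Whatever makes some of its cells stain less brightly, that reason for discarding them does not apply.

Detach and stain both conditions in the same way, and include a viability dye. Gate intact cells by scatter, select live singlets, and remove the CD11b-positive microglia, whose Fc receptors can bind the ACSA-2 antibody. Place the positive boundary using a control stained with everything except ACSA-2, and apply the same criteria to every flask. Record the cell counts, extract RNA promptly, and prepare a separate library from each replicate culture.

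For this comparison, use one ordinary positive gate and collect the moderate and bright cells together.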